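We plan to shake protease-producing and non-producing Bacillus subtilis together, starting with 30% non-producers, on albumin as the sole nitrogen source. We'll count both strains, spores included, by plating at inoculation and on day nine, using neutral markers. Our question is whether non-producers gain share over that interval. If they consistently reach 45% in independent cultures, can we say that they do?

You have one strain living on another's digestion, which raises the possibility of poor growth overall. Where an essential nutrient comes only through a shared enzyme, non-producers can cut yield, probably by depriving the cells that make it. In Bacillus, a start of 80% can prevent measurable growth. Labs working on other organisms get mixed results, so a claim about yield would need checking across ratios and substrate levels, with cultures taken to plateau.

Your yield may well fall too. But you are asking about a proportion over a fixed interval, and you count both strains directly. A share of 45% means the same in a thin culture as in a dense one.

So yes, run it as planned. Divide final fraction by initial fraction for each culture, which here would give 1.5, and report the mean with its uncertainty as relative fitness over nine days.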